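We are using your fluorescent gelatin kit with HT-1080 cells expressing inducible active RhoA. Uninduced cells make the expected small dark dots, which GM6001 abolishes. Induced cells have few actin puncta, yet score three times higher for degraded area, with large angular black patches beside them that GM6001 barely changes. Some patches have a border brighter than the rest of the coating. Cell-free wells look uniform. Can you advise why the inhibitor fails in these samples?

The inhibitor is probably working, and the induced cells are tearing the gelatin off the glass. Active RhoA increases contractility, and pulling needs no MMPs. Angular patches with few actin puncta fit this well, and the bright borders are probably displaced gelatin bunched up at the edge. Proteolysis removes fluorescence without piling it up. Uniform cell-free wells show that the coating is even, but not that it withstands traction.

The quickest test is to induce cells with vehicle, GM6001, 10 µM Y-27632, or both inhibitors, adding them before patches form. If ROCK inhibition prevents the patches while GM6001 does not, tearing is very likely. You can confirm this with 10 to 20 µM blebbistatin, protected from blue light. A short z-stack of your existing samples may already show raised folds at the rims.

For the next run, I would make these changes:

- Strengthen the attachment by using clean glass, 50 µg/mL poly-L-lysine for 20 minutes and fresh 0.5% glutaraldehyde for 15 minutes, in the kit's recommended order. Keep the gelatin thin, and check that uninduced cells still make dots, since extra crosslinking can slow digestion.
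- Induce before plating and fix after 4 to 6 hours, or reduce the inducer, so that cells have less opportunity to rip the film.
- Score small dots separately from angular or bright-rimmed patches, and report GM6001-sensitive area per cell alongside cortactin and Tks5 double-positive puncta.

If the patches survive ROCK and myosin inhibition, the less likely explanation is a protease that GM6001 does not block. Try aprotinin for serine proteases and E-64 for cysteine cathepsins.

Should tearing persist on stronger coatings, measure cleavage with dye-quenched gelatin, with and without GM6001, normalised to cell number. For now, I would not report the threefold increase as degradation, because the loss of puncta suggests that RhoA may actually be suppressing invadopodia.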